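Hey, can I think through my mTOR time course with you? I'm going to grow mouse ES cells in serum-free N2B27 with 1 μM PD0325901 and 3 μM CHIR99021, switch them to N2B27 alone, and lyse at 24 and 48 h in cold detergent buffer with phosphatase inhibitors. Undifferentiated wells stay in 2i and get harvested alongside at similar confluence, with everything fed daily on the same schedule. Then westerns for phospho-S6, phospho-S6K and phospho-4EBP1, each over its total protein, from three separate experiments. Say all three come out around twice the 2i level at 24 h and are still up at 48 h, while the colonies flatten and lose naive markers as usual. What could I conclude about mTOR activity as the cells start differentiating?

You could conclude that mTORC1 signalling rises within the first day of 2i withdrawal and is still elevated at 48 h, as the cells leave the naive state.

The agreement among your readouts makes that convincing. S6K and 4EBP1 are separate, direct mTORC1 substrates, assuming you're probing the usual sites such as Thr389 and Thr37/46, and S6 sits downstream of S6K. Phospho-S6 alone would be less decisive, because RSK can phosphorylate Ser235/236 once MEK inhibition is lifted, but that wouldn't account for the other two. Dividing by each total protein separates phosphorylation from abundance, and a twofold change across three experiments is well within what westerns can resolve in their linear range.

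Since mTORC1 senses nutrients and growth factors, I did wonder whether the serum-free medium could be starving the cells. But N2B27 supplies plenty of amino acids, glucose and insulin, and both groups get the same base medium on the same schedule at similar confluence. Starvation of the differentiating cells would also lower these signals, whereas yours go up. To produce your result, the 2i wells would have to exhaust their medium much faster than the others, and with matched cultures fed daily there is no reason to expect that.

The direction makes biological sense, too. Removing PD0325901 restores ERK and RSK activity, which can inhibit TSC2 and so release a brake on mTORC1. Your time course places that activation alongside the flattening and loss of naive markers, while whether it is needed for those changes is a separate question.

I'd write it up as: "mTORC1 activity increases during early differentiation after 2i withdrawal, with phosphorylation of S6K, S6 and 4EBP1 approximately doubling by 24 h and remaining elevated at 48 h."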